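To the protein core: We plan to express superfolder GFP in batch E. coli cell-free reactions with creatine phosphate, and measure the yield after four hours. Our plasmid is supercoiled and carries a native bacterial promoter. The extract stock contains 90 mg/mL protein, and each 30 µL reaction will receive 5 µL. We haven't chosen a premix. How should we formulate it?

Exonucleases that destroy linear templates needn't concern you, since yours is circular. Your unusually rich stock does raise the question of whether a recipe is being taken beyond the range it was tuned for, where its best settings can shift. With extract protein far above 10–20 mg/mL, the nucleoside triphosphate (NTP) optimum rises, and standard levels can lose most of the yield.

That depends on the concentration in the reaction, however, and your sixfold dilution gives an ordinary 15 mg/mL. The two- to threefold NTP increase that helps concentrated reactions has no place here, and high levels inhibit dilute extract. Use the standard premix, with 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP.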